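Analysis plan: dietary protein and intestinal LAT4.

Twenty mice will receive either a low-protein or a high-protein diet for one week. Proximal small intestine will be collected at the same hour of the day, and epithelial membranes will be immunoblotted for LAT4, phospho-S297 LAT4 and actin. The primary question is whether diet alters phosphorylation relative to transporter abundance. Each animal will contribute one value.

The customary starting material is scraped, snap-frozen mucosa, but its LAT4 can be too degraded to quantify. The likely cause is cell rupture in the presence of mucus and digestive enzymes, and normalization cannot repair that damage. All measurements will therefore come from villi detached intact.

Tissue will stay at 0–4°C, with protease and phosphatase inhibitors present. Opened, gently wiped intestine will be cut into 1–2 cm pieces and given three vigorous 10-second washes in 20 mL calcium- and magnesium-free PBS. After 30 minutes of slow rotation in PBS containing 2 mM EDTA, villi will be released into fresh PBS by inversion, pelleted and rinsed. Only then will they be sonicated for membrane isolation.

The endpoint compared between diets will be (phospho-LAT4/actin)/(total LAT4/actin). Because phosphorylation drift during preparation has not been quantified, processing times will be matched and the diet groups alternated.

Cohort collection will begin only after a pilot shows clear full-length LAT4 with little fragmentation. Knockout tissue, if available, will confirm band identity.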